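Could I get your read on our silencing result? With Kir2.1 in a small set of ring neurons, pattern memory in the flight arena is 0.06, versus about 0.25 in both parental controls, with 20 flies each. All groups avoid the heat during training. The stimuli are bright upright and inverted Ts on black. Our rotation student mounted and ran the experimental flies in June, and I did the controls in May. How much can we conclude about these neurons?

Very little yet, because genotype is confounded with both experimenter and month. Mounting quality or rearing conditions could reduce memory while sparing heat avoidance. For example, patterns on black tend to be learned best slightly above the eye's equator, so heads pitched upward might lower scores. Also, if your SD is around 0.35, the difference is only borderline at 20 flies each.

- First, have the student run parental controls. Low scores would implicate handling or conditions. Compare flight interruptions and pretest fixation in the existing traces too.
- Then repeat with all three genotypes reared together, interleaved daily and mounted blind by one person, with heads leveled and pattern height fixed. Aim for about 55 flies each, and require a difference from both controls.
- If the deficit holds, check pattern discrimination and restrict Kir2.1 to adults with temperature-sensitive Gal80, to separate memory from visual and developmental effects.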